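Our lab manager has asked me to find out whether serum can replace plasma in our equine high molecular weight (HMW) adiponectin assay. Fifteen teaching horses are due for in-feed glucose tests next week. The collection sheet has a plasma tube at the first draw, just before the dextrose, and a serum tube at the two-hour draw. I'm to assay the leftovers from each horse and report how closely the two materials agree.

I need both tubes filled at the first draw. Two hours after dextrose, a horse's HMW adiponectin may be up by a fifth to a half, however stable its total adiponectin looks. With the current sheet, I could mistake that rise for serum reading high, and it varies too much between horses to subtract afterwards.

I'll request serum and plasma from one venepuncture immediately before the meal, with hay and concentrates withheld for at least three hours. Only those pairs will go into my agreement analysis.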